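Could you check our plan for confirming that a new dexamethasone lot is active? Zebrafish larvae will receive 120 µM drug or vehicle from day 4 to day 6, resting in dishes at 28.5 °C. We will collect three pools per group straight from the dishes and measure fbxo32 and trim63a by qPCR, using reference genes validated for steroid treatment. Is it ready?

Steroids can shift reference genes, but you have validated yours. Testing idle animals also gives me pause, because some defects emerge only under load. Cells short of the export protein SEC23A show a clear transport delay mainly when cargo is plentiful, probably because a backup copes otherwise. Similarly, dexamethasone-treated fibers can look sound until larvae spend an hour at 39 °C, probably because tearing takes vigorous swimming.

That problem requires a readout that depends on something giving way, and yours has none. These atrophy genes are induced in resting larvae whether or not a fiber tears. Go ahead at 28.5 °C, extract RNA directly after treatment, and look for both transcripts to rise relative to vehicle.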